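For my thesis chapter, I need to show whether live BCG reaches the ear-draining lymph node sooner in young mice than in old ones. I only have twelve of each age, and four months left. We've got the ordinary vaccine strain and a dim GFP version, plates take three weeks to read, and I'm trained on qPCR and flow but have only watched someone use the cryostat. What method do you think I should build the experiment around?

Build it around CFU plating of the ordinary strain. It directly measures live BCG, detects small numbers, and fits your four months. DNA qPCR also counts dead organisms, and rare, dim GFP events will be hard to find by flow or microscopy.

1. Pilot now in a few spare young mice, if you can get them, to choose times spanning first arrival. Otherwise, try 6, 24 and 72 hours, with four mice per age at each.
2. Inject about 10^6 CFU in 5 to 10 µL intradermally into the ear. Disperse clumps, plate the inoculum, and include both ages in every session.
3. Remove the draining auricular node before handling the ear, using clean instruments to prevent carryover.
4. Homogenize in PBS with 0.05% Tween 80 and plate all of it on 7H11 with OADC, using a small portion for a tenfold dilution. Plate ear dilutions to check delivery.
5. Bag the plates, incubate at 37°C, and count at three weeks and again at five.
6. Analyze log CFU for an age by time interaction, and report the fraction of positive nodes. An early gap that later closes supports delayed arrival.

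Counts include any bacteria on the capsule or in attached lymphatics, so describe the result as arrival at the node. You'd only need sections to claim entry into its lymphoid tissue.

Four per group will reveal only large differences, so if the pilot identifies the window, use two times with six each. Save flow for asking which cells carry BCG, if extra mice become available.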